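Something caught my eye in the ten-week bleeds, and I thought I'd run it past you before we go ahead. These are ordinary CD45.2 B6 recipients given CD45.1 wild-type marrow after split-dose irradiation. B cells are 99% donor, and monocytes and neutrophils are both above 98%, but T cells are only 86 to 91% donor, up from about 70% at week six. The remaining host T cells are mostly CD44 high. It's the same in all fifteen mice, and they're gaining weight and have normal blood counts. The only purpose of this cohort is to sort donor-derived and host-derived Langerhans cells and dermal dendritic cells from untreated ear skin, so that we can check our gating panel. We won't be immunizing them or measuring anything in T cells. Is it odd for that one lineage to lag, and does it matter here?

That lag is normal, and it doesn't matter for this cohort. Some mature T cells survive irradiation, particularly memory cells, and then expand in the lymphopenic host, which explains the CD44-high remainder. New donor T cells also have to pass through the thymus, so they arrive weeks after B cells and myeloid cells. With myeloid chimerism above 98%, you can go ahead.

In the ear, expect Langerhans cells to remain overwhelmingly host-derived, because they are radioresistant and renew locally. Dermal dendritic cells should be mostly donor, with a host minority. Donor Langerhans cells may therefore be too scarce to sort from untreated skin, and that wouldn't mean your panel had failed. Pool ears if you need the minor populations.

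After gating live CD45-positive singlets, I'd take MHC II-positive, CD11c-positive cells and exclude CD64-high macrophages. Langerhans cells are EpCAM high, CD11b positive and CD103 negative, whereas dermal cDC1s are XCR1 positive and low for EpCAM and CD11b. Both express langerin, so it won't separate them. Look at CD45.1 against CD45.2 last, so that origin is an independent check on your gates, and try your digest on one mouse first, since dispase can strip some surface epitopes.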